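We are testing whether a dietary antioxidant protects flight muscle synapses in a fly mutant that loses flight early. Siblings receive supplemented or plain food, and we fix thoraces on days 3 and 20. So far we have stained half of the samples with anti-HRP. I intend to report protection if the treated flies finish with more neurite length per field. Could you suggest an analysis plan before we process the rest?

You could end up crediting the supplement for arbors that are failing. HRP shows membrane, and aging poor fliers often maintain or gain length while losing synaptic proteins.

Co-stain the remaining thoraces for HRP, Synapsin and dPak. In matched volumes, locate boutons solely by HRP and calculate the percentage positive for each marker, with cutoffs from young controls. Judge protection by whether treatment lessens the age-related drop in those percentages, and check flight separately. How diet affects length is uncertain, so treat this batch as a pilot.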